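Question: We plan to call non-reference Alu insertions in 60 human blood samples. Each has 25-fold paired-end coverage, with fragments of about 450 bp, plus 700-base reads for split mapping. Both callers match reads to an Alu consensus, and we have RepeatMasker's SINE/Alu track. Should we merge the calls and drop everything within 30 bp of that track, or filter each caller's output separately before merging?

Best answer: Your first option gives one exclusion zone, chosen by annotation label, to two kinds of evidence. Such a zone leaks wherever a sequence resembles the target under a different label, and wherever the evidence reaches farther than the zone does.

You have both leaks. Alu descends from 7SL RNA, whose genes and pseudogenes can match your consensus but are filed under srpRNA. Also, ordinary pairs run from unique DNA into reference Alus, and those with unusual fragment lengths suggest insertions hundreds of bases away. A 30 bp pad would let you report both as new insertions. Widening it for everything would sacrifice real split-read calls, which don't depend on fragment length.

So filter separately. First, remove candidates from both callers within 200 bp of any annotation named 7SLRNA. For calls supported only by pairs, pad all reference Alus by one fragment length on each side. Measure that from your libraries, starting cautiously with an upper percentile, and require two supporting fragments on each side of the insertion. Exempt calls with uniquely anchored long split reads from this wide Alu mask, then merge.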